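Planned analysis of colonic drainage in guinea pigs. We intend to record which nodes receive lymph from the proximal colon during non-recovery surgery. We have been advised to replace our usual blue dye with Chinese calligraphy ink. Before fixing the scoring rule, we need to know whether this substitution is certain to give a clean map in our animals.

Success is not certain, since the advice rests on qualitative comparisons of individual products in mice. In mouse gut, AMI calligraphy ink stays local and marks one or two nodes within seconds, whereas Evans and Chicago blue spread excessively and India ink can fail to drain. Our first guinea pig will therefore receive 10 µl of AMI ink subserosally, with the dilution or product changed only if a good pocket spreads or fails to drain. We expect a confined deposit with distinct nodal marking, and will then score every animal at 1 minute.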